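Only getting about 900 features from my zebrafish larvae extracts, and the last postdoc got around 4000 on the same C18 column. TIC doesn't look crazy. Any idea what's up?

My first bet is data processing. Run one of the postdoc's raw files and one of yours through your script with identical settings.

- If both give low counts, check centroiding, noise threshold and filters. For centWave on UHPLC, try 15 to 25 ppm for a QTOF and peak widths of 5 to 20 seconds. If your files have low intensity values, as TripleTOF data can, also try prefilter = c(0, 0), since the default can discard real but weak ions. Their 4000 may also predate blank and isotope removal.
- If only yours is low, compare larvae per sample, age, homogenization and final volume. Around 20 to 30 larvae in 100 µL is reasonable, with the water removed before extraction.
- If the preparation matches, inject a standard mix. Weak signals suggest source cleaning and calibration, while broad peaks suggest a worn column.

Compare base peak chromatograms too, since background can keep a TIC looking normal.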